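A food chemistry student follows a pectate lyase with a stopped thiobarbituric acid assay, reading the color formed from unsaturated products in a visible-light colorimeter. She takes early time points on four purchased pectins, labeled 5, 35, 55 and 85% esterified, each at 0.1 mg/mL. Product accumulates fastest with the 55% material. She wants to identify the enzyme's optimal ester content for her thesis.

**Question 1. What else must she know about the powders before naming an optimum?**

She needs their chain lengths and true ester contents. Whatever the detector, size can predict lyase rates more strongly than methylation, although not for every enzyme. She should obtain number-average molecular weights by size-exclusion chromatography against pullulan, and measure methanol released by saponification per mole of galacturonic acid.

**Question 2. If the sizes differ, how can she tell the two influences apart?**

She can find equally long pectins near 0, 55 and 80% methylation and compare those. Alternatively, she can test about fifteen products and regress rate on standardized size, methylation and methylation squared, provided size and methylation are not closely correlated. Extra tubes of her four pectins add no independent substrates.

**Question 3. If 55% still wins, will it win at every concentration?**

It may not. Methylation commonly changes Km far more than Vmax, so an advantage in dilute solution can vanish or reverse near saturation. She should cover 0.01–2 mg/mL with the matched pectins, fit v = Vmax·S/(Km + S), and report Km and Vmax/Km, or just the initial slope if the curves stay straight.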